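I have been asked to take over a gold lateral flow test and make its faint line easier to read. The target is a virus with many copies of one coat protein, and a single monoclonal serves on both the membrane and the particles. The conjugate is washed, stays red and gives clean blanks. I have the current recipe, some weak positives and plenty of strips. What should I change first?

Adding detector is tempting, but it reaches the virus first and may cover the capture sites, despite washing and repeated epitopes. I'll find the lowest antibody loading that protects the gold against salt, then cross 0.5, 1, 1.5 and 2 times that with optical densities (OD) 0.5, 1, 2, 4, 6 and 8 at fixed volume. Labs disagree, so I must check both directions: some strips favor OD 0.5, others 4–6. Using duplicate weak positives and blanks, I'll keep the strongest stable, clean condition, extending the grid if an edge wins.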